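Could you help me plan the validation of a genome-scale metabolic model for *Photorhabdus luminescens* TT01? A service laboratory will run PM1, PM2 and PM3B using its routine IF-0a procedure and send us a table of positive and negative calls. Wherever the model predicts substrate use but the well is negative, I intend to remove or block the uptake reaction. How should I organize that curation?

Change the laboratory order first, or you risk deleting real pathways. TT01 respires poorly in IF-0a and does not use inorganic nitrogen in these assays, so routine negatives cannot justify removing reactions.

1. Request modified M9 without ammonium: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, plus 1× Dye A.
2. Specify Casamino Acids for carbon plates, piloted from 0.05% w/v, and 20 mM D-mannose instead for PM3B.
3. Ask for a preliminary comparison with IF-0a, matching dye and cell density, with both supplements in each fluid and blanks lacking mannose.
4. Have cells from LB agar (48 hours, 28°C) suspended to 85% transmittance, diluted 1:100, and read at 100 µL per well for 48 hours at 28°C.

Include the supplements in your simulated medium, remembering that Casamino Acids also supply carbon. Accept repeatable positives from either fluid, enter weak IF-0a negatives as unknown, and curate against the M9 results.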